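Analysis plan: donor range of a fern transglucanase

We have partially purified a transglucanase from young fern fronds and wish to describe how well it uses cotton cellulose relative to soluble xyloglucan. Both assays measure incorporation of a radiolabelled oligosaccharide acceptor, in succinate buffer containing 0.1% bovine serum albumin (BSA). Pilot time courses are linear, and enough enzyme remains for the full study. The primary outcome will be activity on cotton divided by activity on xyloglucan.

The conventional design would use the pilot mix for both donors and divide the rates. However, 0.1% BSA can leave activity on cellulose strongly suppressed, probably because enzyme sticks to fibres and reaches few chains. Linearity does not exclude this. About 3% BSA can raise the cellulose rate while barely changing the soluble one, so titration takes priority.

1. We will assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always applying 20 µl of mix per 20 mg of cotton. A gain on cotton alone will indicate a surface effect, while gains on both will suggest general stabilisation.

2. At each concentration, we will leave enzyme on cotton overnight in a humid chamber without acceptor, elute in buffer for six hours, and assay the eluate on xyloglucan. Recovery is eluted activity divided by that of identically handled enzyme never exposed to cotton. Recovery increasing with BSA will support adsorption.

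3. We will calculate the primary outcome at the lowest concentration giving near-maximal activity on cotton, and state that concentration. A ratio still changing with BSA will not be interpreted as preference.

4. We will titrate and report untreated and 6 M NaOH-pretreated cotton separately, since accessibility may alter rates roughly tenfold. We will also check for hemicellulose coatings, which can cut activity by half or more.

5. Any candidate activator will be tested on top of high BSA, because added protein might merely block adsorption.

6. We will fix and report temperature, as the two donors may have different optima.

The guidance behind this plan rests on one plant enzyme, and adsorption is unproven, so our own curves will determine the dose. The final ratio will describe these assay conditions, without establishing intrinsic specificity or activity within frond walls.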